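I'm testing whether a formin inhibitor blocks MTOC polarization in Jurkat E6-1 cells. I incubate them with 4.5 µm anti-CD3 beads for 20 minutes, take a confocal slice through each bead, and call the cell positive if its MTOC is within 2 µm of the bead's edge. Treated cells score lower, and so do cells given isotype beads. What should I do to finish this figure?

Repeat the comparison on flat glass. Jurkat cells can efficiently internalize these beads, bringing them near the MTOC without a surface synapse. Both low scores could therefore reflect reduced uptake.

Place cells preloaded with mouse anti-CD3 on anti-mouse IgG-coated glass for 15 minutes at 37°C. Fix, stain with phalloidin and rabbit anti-tubulin, and acquire z-stacks. Score at least 70 unselected cells per condition for a centered MTOC at the glass in both side views.

Your uptake rate is unknown, so label the existing measurements "proximity" until membrane-stained stacks locate the beads.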